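A component can seem dispensable simply because the test never makes it limiting.

Take SEC23A, which helps cells send proteins to their surface. Depleting it hardly matters in cells making little cargo, but slows delivery in those making a lot. Its relative SEC23B probably suffices when there is little work.

Or take a peptide that separates a sodium channel from its anchor. It leaves resting sensory neurons apparently unchanged, yet reduces conductance in sensitized ones, probably because they bring extra channels to the surface that need holding there.

In each case, a measurement made at ease says little about performance under demand.

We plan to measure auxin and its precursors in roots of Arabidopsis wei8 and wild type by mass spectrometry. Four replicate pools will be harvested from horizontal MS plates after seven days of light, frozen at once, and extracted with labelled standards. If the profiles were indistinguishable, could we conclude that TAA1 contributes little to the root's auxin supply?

That would be a general negative drawn from a single accommodating condition, where a shortfall is least likely to show. These seedlings correspond to the low-cargo cells and resting neurons, since wei8 roots reach roughly normal length on such plates. Similar profiles would apply only there, and could understate TAA1's role.

Vertical plates with darkness followed by light expose strong gravitropic defects and meristem degeneration in this single mutant. Unlike cargo load, this treatment has no identified link to demand, and its effect is documented mainly in images. It tells us when to sample without guaranteeing a chemical difference.

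1. Grow both genotypes vertically at 22°C for three dark days, then four in continuous light.
2. Confirm that wild-type roots grow downward with organized tips and that wei8 roots show both defects.
3. Harvest under those conditions, keeping the flat plates as a baseline.
4. Report each profile with its orientation and light history.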